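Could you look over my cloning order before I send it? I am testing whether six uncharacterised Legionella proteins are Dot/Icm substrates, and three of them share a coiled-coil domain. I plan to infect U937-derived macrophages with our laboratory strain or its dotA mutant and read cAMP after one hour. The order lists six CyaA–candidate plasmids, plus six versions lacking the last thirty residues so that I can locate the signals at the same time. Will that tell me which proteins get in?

Replace the six truncations with six full-length candidate–CyaA plasmids. Leaving the C-terminus free is reasonable, but certain substrates enter efficiently only when the reporter is attached there. Your order would miss them, and shortening an undeliverable fusion would tell you little. Make both versions of all three coiled-coil proteins too, because a common domain does not imply a common preference.

Use one promoter and backbone, with a stop codon only at the end of each fusion. Check all twelve by immunoblot and run them in both strains. Take your baseline from uninfected cells and CyaA alone, and verify that a known substrate, tagged in its proven orientation, gives a DotA-dependent signal.

Read each construct on its own. If either version is repeatedly above baseline and falls clearly without DotA, you have evidence of delivery. Should only one version get tested, a negative settles nothing, even with an excellent band. If both express but stay at baseline while controls work, write "translocation not detected in either orientation at one hour". Order truncations once you know which version works.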